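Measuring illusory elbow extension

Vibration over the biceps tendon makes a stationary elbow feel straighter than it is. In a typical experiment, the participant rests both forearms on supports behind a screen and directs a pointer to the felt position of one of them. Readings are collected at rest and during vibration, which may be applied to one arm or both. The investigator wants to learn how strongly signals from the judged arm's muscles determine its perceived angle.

A judgement about one hidden arm can contain information from the other. When the forearms are parallel in front of the body, adding vibration to the opposite biceps shrinks the illusion by roughly a fifth, or 2–3°. Most of it survives, but attributing the reading wholly to the judged arm is a mistake. The brain appears to compare the spindle signals of aligned limbs.

The chief decision is therefore where to put the other arm. Leave it parallel to investigate this influence, or swing it about 90° outward, keeping its elevation, to remove most of it. To measure the influence, combine both postures with the other vibrator on or off. The judged arm is always vibrated, and each combination appears at least three times in random order.

A trial starts with both arms contracting their flexors at the test angle for three seconds at 30–50% effort, which standardises spindle history. One judgement precedes vibration. A second follows 30 seconds at 70–80 Hz and about 1 mm, with the stimulus still running. Let baseline recovery determine the rest interval, because much of the illusion can remain half a minute later.

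Express angles above horizontal and subtract the second judgement from the first. For every participant and posture, subtract the two-arm illusion from the one-arm illusion. The posture-by-vibration interaction in a repeated-measures analysis tests whether this reduction is greater with parallel arms. Pilot variability in these paired differences gives the sample needed to detect 2°.

Two controls complete the experiment. First, obtain judgements of the other arm during its own vibration. Illusions near 10° in both postures suggest that rotation has preserved the stimulus. Second, take a judgement with both parallel arms vibrated, and another after stopping or continuing the other vibrator for 30 seconds. Stopping should produce about 3° more extension than continuing, which allows for drift.

These sizes have a narrow basis in young men's right arms, so confirm them locally. The alignment required is unknown, and visible or moving arms, other muscles and brief vibration may behave differently.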